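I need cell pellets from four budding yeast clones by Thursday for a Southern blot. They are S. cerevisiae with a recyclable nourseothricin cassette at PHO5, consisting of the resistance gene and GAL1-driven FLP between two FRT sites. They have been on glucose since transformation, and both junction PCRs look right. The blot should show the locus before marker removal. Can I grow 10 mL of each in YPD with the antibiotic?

Yes, grow them overnight at 30 °C in liquid YPD with your usual selective dose, then pellet them. The flipper that grows poorly in nourseothricin broth uses the Candida albicans MAL2 promoter, which leaks in S. cerevisiae even on glucose and probably causes continual marker loss. That version should be propagated on YPD plates with 10 or 75 µg/mL drug. Your FLP is controlled by GAL1, which glucose represses tightly, so you have no reason to switch to plates. Keep galactose out until you want the marker removed.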